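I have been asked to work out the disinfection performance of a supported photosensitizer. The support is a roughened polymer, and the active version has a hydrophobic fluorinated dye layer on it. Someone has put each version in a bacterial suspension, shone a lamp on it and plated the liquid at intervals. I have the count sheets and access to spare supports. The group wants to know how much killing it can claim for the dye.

These counts arise from whatever is still both alive and suspended when the pipette goes in. A cell goes missing if it dies, but also if it sticks to the support. Rough bare polymer can remove a good share that way without any photochemistry.

My instinct is to deduct that share. But in the active reactor the cells touch the dye layer, and a fluorinated coating can cut attachment to almost nothing, hydrophobic though it is. If the bare support takes half the cells and the coated one takes none, I would be throwing away 0.3 log of real killing. So the measurement I most need is the coated support in darkness.

First, I'll arrange coated and bare runs, each with and without light, at least in triplicate. Roughness, packing, aeration, temperature and sampling times must match.

Second, I'll turn each into L = log10(initial / final).

Third, I'll compare the bare pair. Agreement points to the support, and extra loss under the lamp points to light or heat.

Fourth, assuming independent losses, I'll compute [L(coated, light) − L(coated, dark)] − [L(bare, light) − L(bare, dark)]. With negligible coated dark loss and a matching bare pair, I can claim essentially the whole reduction and mention the bare loss separately.

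Fifth, I'll see whether the rate makes sense. Singlet oxygen reaches less than about 200 nm in water, so cells must come close, though they needn't stay attached. Using √(2Dt) with D around 5 × 10⁻¹³ m²/s, passive cells travel roughly 85 µm in two hours. Slow killing in millimetre channels wouldn't surprise me.

Sixth, I'll soak coated supports in buffer and illuminate that buffer with uric acid to look for leached sensitizer.

The evidence for low adhesion covers only one strain and coating in buffer. If our coated dark loss is sizeable, or I need to rule out light-induced sticking, I'll recover and plate attached cells and compare total survivors.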